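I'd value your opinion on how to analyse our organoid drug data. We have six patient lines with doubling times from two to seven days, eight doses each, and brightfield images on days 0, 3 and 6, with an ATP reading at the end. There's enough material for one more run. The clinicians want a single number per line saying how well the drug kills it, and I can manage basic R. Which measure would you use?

I'd use growth rate inhibition (GR), and give the clinicians the GR value at one clinically relevant concentration. With doubling times of two to seven days, IC50 or percentage viability would make your slow lines look resistant simply because their controls grow less. GR corrects for that and has a readable scale, where 1 is no effect, 0 is stasis and negative values mean net loss.

1. Start with the images you have. Measure total organoid area per well on days 0, 3 and 6, or preferably sum the estimated volumes, and express each well relative to its own day 0.
2. Calculate GR = 2^(log2(treated fold change) / log2(control fold change)) - 1. The Bioconductor package GRmetrics does this and fits the curves.
3. Choose the concentration with the clinicians before looking at the rankings, guided by achievable unbound plasma levels. If there is no sensible choice, use the area over the GR curve across the same dose range for every line. It summarises overall response well, but blends arrest with killing. I'd avoid GR50, which some lines may never reach.
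4. Use the last run to add a day 0 ATP plate for each line, seeded alongside the others, with an ATP standard on both reading days. Dead organoids can keep their outline in brightfield, so I'd make ATP-based GR the main result and use imaging as the cross-check. Include at least triplicate wells, extra vehicle wells and a full-kill control such as staurosporine.

Watch the slowest line, because it won't quite double in six days and GR gets noisy when controls barely grow. Seed extra replicates, and flag any result where controls grew less than about 1.5-fold. A dead-cell dye in the final images would help confirm that negative values reflect death.

Report each number with its range across runs and a plain label of growing, arrested or shrinking.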